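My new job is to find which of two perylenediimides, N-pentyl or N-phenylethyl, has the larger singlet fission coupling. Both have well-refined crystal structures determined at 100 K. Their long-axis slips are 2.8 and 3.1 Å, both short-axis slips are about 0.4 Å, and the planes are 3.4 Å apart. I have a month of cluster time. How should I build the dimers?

Uncertain packing is the usual worry, but I have good structures at a common temperature.

What needs thought is how much of each molecule to discard. Atoms that hardly affect an isolated molecule may matter to a pair if they reach the other member, so an unchanged spectrum can't justify removing them.

Here the large lengthwise and small sideways offsets bring chain hydrogens close to the partner's core carbons. Probably through those contacts, chains can raise or lower the coupling, by as much as about twofold. Cutting them off could make me pick the wrong compound, even if hydrogen and methyl caps agreed, since both lose the contacts.

So I'll inspect the intact dimers and keep each chain through its contacting atoms, with ethyl as the minimum. I'll preserve the crystal's chain orientation, slips and spacing. At one affordable level, I'll check both couplings against the full substituents and extend any cap that disagrees. I'll name a winner only if the gap clearly exceeds the remaining truncation error.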